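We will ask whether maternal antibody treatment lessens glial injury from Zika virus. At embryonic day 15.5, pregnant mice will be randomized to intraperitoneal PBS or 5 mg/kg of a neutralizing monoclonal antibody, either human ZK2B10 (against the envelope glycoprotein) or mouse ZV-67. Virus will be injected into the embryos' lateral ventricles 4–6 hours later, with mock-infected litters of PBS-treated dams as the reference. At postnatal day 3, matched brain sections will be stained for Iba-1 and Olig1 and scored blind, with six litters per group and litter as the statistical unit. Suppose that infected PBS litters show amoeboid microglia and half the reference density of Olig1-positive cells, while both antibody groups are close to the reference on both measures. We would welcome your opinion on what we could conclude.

I start with the antibody, which passes from the dam's peritoneum into her blood and, through FcRn, to the embryos. Mouse FcRn carries human IgG too. Much stays in the dam and little enters the brain, but transfer continues after infection, so protection is plausible.

Could the antibodies themselves produce these readouts? There is no antibody-only group, and microglia carry Fc receptors. However, to mimic rescue, both antibodies would have to double Olig1-positive density and restore microglial shape despite continuing injury, landing near normal on both measures. That is very unlikely for a small addition to the IgG that embryos already receive. Fc engagement would, if anything, activate microglia.

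Next I follow the pups to the slide. Badly affected ones may die before day 3, so I would report survival, but such losses should fall mainly on PBS litters and understate the benefit.

I would conclude that either antibody, given to the dam shortly before infection, largely prevents microglial activation and the deficit in Olig1-positive cells at postnatal day 3. Neutralization is the likeliest explanation, which brain viral load would support. The result does not establish treatment of existing infection, normal later myelination or equivalence of the antibodies.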